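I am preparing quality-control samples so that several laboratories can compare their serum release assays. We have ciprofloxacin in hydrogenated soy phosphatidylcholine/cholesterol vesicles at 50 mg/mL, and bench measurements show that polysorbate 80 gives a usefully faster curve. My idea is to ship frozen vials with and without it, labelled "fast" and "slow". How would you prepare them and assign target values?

The usual approach is to add sucrose, freeze, and carry over the bench values. However, polysorbate 80 can leave agglomerated lipid despite the sugar. Freezing also crystallizes the drug within the vesicles, so even with a compatible surfactant, that drug emerges only about half as fast. Your frozen pair will really be "slow" and "burst, then slow".

1. Replace polysorbate 80 with polysorbate 20. Brij 30 is another option, although it enlarges the vesicles. Why these two work is unknown, so any substitute needs its own freezing test.
2. Dilute to 12.5 mg/mL drug with 90 mg/mL sucrose, keeping sucrose at about four times the lipid weight.
3. Try 0.05%, 0.1% and 0.2% polysorbate 20, expecting bursts from about a tenth to a third of the drug. Set up unfrozen controls and frozen controls without surfactant.
4. Mix, wait thirty minutes, and freeze 1 mL aliquots in liquid nitrogen.
5. Thaw at room temperature and vortex. Look at once and again after thirty minutes, rejecting deposits or increasing haze.
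6. Assay promptly in 50% serum at 37°C. Tell recipients to do likewise, since leaked drug can crystallize outside the vesicles within a day at pH 6.
7. Pick the surfactant level from free drug after thawing, because most leakage happens during freeze-thaw.
8. Assign two targets. The burst, B, is the initial percent free drug. Release from the remainder is 100 × (R30 − B)/(100 − B), with R30 the percent free at thirty minutes.
9. Compare the whole curve with B + (1 − B/100) × F(t), where F(t) is percentage release from the frozen surfactant-free control. A match indicates that only the burst changed.

These expectations rest on few replicates, so establish targets from your own vials. For a truly fast sample, have recipients add 0.2–0.4% polysorbate 20 to unfrozen material under hypotonic conditions.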